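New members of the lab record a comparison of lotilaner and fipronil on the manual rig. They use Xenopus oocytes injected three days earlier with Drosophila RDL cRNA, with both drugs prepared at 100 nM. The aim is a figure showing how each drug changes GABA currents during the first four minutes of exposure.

1. Choose GABA at EC10 or below from the batch's curve, typically about 1 μM. This limits desensitization and lets an increase show.
2. Take a drug-naive oocyte for every run, because prior exposure can hide the initial effect.
3. Give five 30-second GABA pulses, one per minute, to establish the baseline.
4. Continue with four pulses of GABA and drug together. Do not preincubate, since that skips the event being measured.
5. Calculate 100 × test / last control for each pulse's peak and end current. Never pool successive pulses, because their effects may be opposite.
6. Keep enlarged first responses. Slow binding might suggest an unchanged first peak, but an allosteric antagonist can potentiate. Expect lotilaner to peak near 130%, sag to just above control, and give about 70% on later pulses. Expect fipronil to inhibit from pulse one.
7. Run the inactive enantiomer, checked for chiral purity. It should stay within about 10% of control. Support for the overshoot is still narrow, and this helps distinguish it from a perfusion fault on your rig.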